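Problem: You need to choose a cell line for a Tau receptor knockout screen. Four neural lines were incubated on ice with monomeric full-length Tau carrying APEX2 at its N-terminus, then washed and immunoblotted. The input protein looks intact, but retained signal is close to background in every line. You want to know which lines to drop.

Solution: Drop none yet. APEX2 at Tau's N-terminus can abolish cell binding despite intact heparin-binding repeats, apparently by masking a membrane-binding region. These blots may therefore say nothing about receptors, and adding more protein may not help.

Move the enzyme to the C-terminus. Titrate both fusions and free APEX2 at matched molarities around 200 nM for 30 minutes at 4 °C without serum, wash cold, and blot. Subtract the free enzyme signal, then rank lines using the fusion whose net binding rises with dose. The effect is established in only one line, so this comparison checks it in yours.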